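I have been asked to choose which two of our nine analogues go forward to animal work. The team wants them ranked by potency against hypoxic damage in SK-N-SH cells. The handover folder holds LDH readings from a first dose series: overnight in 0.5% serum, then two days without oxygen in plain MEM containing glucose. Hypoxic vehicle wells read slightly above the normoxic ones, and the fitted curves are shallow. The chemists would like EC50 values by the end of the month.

I should rerun this with 10% fetal calf serum throughout before ranking anything. An EC50 for protection needs an injury to protect against, and our protocol may have removed most of it. Starved neuroblastoma cells make less protein, which probably lets glycolysis cover their ATP needs. Refitting these curves would mostly rank noise.

I cannot take that explanation for granted. It comes from one line, and labs using other cells get mixed results, with serum withdrawal worsening hypoxic death in some non-neuronal tumour lines. My plan has to test it.

1. I will drop the overnight starvation and use dividing cultures, since crowded, resting cells might be slow to show damage.
2. I will make fresh complete MEM with full serum and our usual supplements, and equilibrate it under 95% N₂/5% CO₂ for about 15 hours.
3. Immediately before hypoxia, I will change the 24-well plates into it at 500 µL per well.
4. My pilot will cross hypoxia and normoxia with serum and no serum, sampled at 24, 48 and 72 hours. I want definite but incomplete damage. If none appears, I will check growth state and oxygen leaks.
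5. Each condition gets a cell-free blank to account for serum LDH, plus its own Triton maximum because growth will differ. I will calculate percent release as 100 × (sample − blank)/(maximum − blank).
6. I will include 5 µg/mL cycloheximide to show that rescue is possible, and measure ATP per unit protein at about 12 hours. Caspase-3 can stay silent in this injury, so I will not depend on it.
7. Then I will repeat the dose series under the chosen conditions, adding analogue or vehicle at the medium change, and fit the curves.

Serum can bind drugs, so I will report the EC50 values as nominal concentrations. I will also measure protein synthesis with the leading analogues, because they may win simply by lowering energy demand.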